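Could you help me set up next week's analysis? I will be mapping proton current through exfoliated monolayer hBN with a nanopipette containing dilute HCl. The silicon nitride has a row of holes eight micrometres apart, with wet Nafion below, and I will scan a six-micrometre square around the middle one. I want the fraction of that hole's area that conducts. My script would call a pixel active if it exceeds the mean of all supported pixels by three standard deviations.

Change which pixels set that threshold. Some hBN wrinkles connected to holes conduct protons over the nitride, and those from the holes on either side can enter your square. Including them raises both the mean and the standard deviation. Featureless hBN over a hole passes only about a fifth as much current as wrinkles there, so an inflated cutoff could wrongly label it inactive.

Start by locating the wrinkles. I would collect an atomic force image once the Nafion is on, about twenty micrometres wide so that it includes both neighbours, and align your scan to it. Use settled current throughout.

Next, mask every wrinkle and rim, allowing a margin for droplet size and alignment error. Take your reference pixels from the flat supported crystal that remains.

If you see active spots on the support, follow them in the height image. Report those on a wrinkle leading to a hole separately, without proposing a mechanism, and check the others for leaks or damage.

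Finally, set the cutoff to the flat reference mean plus three standard deviations, and divide the number of hole pixels above it by the total number of hole pixels.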